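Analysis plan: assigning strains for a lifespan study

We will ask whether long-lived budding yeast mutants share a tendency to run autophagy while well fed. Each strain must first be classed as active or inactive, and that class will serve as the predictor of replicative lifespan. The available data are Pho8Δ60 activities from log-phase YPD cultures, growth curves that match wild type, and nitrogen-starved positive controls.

Strains resembling wild type will remain unclassified until retested. Growth continually dilutes activated reporter, even at matched doubling times, while starved controls escape this loss. False negatives would distort the lifespan association.

We will arrest triplicate fed cultures with 200 mM hydroxyurea and measure protein-normalized activity at zero, four and eight hours. A rise against a flat wild type will count as active, provided Sch9 phosphorylation confirms continuing TORC1 activity. Strains staying flat will be provisionally inactive. Because support comes from one Atg13 allele, we will verify positives by electron microscopy of untreated pep4Δ derivatives.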